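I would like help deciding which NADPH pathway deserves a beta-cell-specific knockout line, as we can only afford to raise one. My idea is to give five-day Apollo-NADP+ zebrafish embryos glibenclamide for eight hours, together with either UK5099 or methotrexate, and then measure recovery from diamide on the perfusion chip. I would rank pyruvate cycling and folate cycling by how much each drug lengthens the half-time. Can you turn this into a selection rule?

Fix the measurements before ranking anything, because this rule would make folate cycling look dispensable. Blocking pyruvate cycling slows recovery in stressed embryos. Methotrexate instead lowers the level at which NADPH/NADP+ settles, without a detectable change in half-time, and that signal vanishes if the drug accompanies the entire stress.

Give every stressed group eight hours of 20 µM glibenclamide. For the closing hour only, add vehicle, 50 µM methotrexate or 200 µM UK5099, using 10 to 15 fish each, staggered for imaging. Run unstressed controls as well.

Collect five minutes at rest, five in 10 mM diamide and ten of washout. Fit the segments independently with a free recovery plateau. Tabulate r(20 min) − r(5 min), where r is anisotropy, next to the time each fish needs for half of its own recovery. Check for comparable baselines and oxidant responses.

Keep those two columns separate, since they describe different defects. Choose the line from these late-dose results, according to whether your project concerns speed or completeness of recovery, and keep folate cycling as a candidate whenever the plateau falls.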